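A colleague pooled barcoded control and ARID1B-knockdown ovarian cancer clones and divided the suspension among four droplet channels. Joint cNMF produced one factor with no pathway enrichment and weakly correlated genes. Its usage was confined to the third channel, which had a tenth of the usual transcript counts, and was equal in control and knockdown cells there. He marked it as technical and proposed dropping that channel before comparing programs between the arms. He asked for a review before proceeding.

His reading is right. A factor with no annotation and weak coexpression deserves testing as a variability axis when it rises with the perturbation and is not explained by quality. In that situation, cells may each be derepressing different genes, and removing the factor would conceal their heterogeneity. Here it belongs to one shallow channel and ignores genotype. The same suspension went into the other three channels, so a biological property of these clones would have appeared there too. There is no need for shuffled refits or chromatin measurements.

He can finish with the ordinary workflow.

1. Record transcript counts, detected genes and mitochondrial fraction by channel, together with the factor's usage, so that the reason for exclusion is documented.

2. Check sequencing saturation for the third library. If it was merely undersequenced, more reads may rescue it. If it is already saturated, or further sequencing is impractical, exclude it as proposed.

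3. Apply the same cell-quality and doublet filters to both arms in the retained channels. Count the remaining cells per clone and flag clones too sparsely sampled for a stable summary. Pooling means that the exclusion should not favor either arm.

4. Select variable genes again and rerun cNMF on controls and knockdowns together. Choose the rank afresh from stability and reconstruction error, because the poor channel influenced the first fit.

5. Normalize usage to sum to one per cell, confirm that no remaining factor is driven by channel, and annotate the factors from their leading genes and enrichment.

6. Summarize usage within each clone and compare the arms with clones as the replicates, correcting for the number of factors tested.

The methods section should state what was done with the third channel and why. The discarded factor needs no biological label.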